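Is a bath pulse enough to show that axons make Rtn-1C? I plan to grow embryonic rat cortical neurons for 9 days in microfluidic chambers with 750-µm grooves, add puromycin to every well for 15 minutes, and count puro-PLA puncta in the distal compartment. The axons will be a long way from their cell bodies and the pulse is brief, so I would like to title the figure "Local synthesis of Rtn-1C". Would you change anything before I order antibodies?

Yes, change which wells get puromycin. In these neurons and chambers, a 15-minute pulse confined to the cell bodies produces Rtn-1C puncta in axons, above the background seen with a translation inhibitor. Whether labelled peptides travel out or free puromycin reaches axonal ribosomes is unsettled. Either way, filling every well would show newly made protein in axons without telling you its origin.

Put 1.8 µM puromycin in the axonal compartment only, leave it for 15 minutes, and fix immediately. Image the cell bodies as well, which should have virtually no puncta. For background, treat the axons of another chamber with 40 nM emetine for 90 minutes before the same pulse. Check specificity with Rtn-1C siRNA, given only to axons for 24 hours.

Then pulse a sister chamber on the somatic side alone and image both compartments. That measures crossover in the opposite direction, and direct axonal labelling should give the stronger axonal signal.

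Use your title if axon-only puromycin gives puncta above the emetine background while the cell bodies stay virtually blank.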